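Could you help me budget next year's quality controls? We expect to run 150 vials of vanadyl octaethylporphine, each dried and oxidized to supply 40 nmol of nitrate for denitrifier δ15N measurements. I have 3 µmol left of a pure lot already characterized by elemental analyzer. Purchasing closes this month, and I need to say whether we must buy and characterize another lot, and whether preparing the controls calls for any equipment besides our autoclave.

Most people would start from a low published recovery for persulfate alone, then order extra standard or an ultraviolet reactor. Assuming 10% would put your requirement at 15 µmol. Such recoveries appear to belong to the recipe, however, with insufficient base the likely culprit. A strongly alkaline reagent releases nearly all of this compound's nitrogen as nitrate without irradiation.

Budget on full conversion: 150 × 40 nmol ÷ 4 nitrogens per molecule gives 1.5 µmol. Your lot covers the year about twice, and these controls should need no routine irradiation.

Because the evidence comes from a single laboratory, verify this before purchasing closes. Dry several 10 nmol portions in combusted vials. Give each 1 mL of 0.05 M recrystallized potassium persulfate in 0.5 M sodium hydroxide, seal, and hold at 120°C for 55 minutes in the autoclave. Look for about 40 nmol of nitrate above the blank and δ15N within about 0.4‰ of your reference value.

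Keep lamp access in the budget for any natural extracts until exposed and unexposed splits agree.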